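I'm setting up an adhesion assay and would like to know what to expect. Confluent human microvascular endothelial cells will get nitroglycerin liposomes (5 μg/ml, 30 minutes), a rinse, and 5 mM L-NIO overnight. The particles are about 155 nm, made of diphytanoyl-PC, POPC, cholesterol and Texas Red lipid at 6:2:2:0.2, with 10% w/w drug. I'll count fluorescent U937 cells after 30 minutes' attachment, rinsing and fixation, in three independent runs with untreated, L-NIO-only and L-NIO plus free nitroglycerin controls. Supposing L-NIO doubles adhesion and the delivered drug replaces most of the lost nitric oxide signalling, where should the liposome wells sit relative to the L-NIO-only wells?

The readout is the number of fluorescent, cell-sized objects left after rinsing, which reflects how firmly the endothelium holds U937 cells. The liposomes add a second source of fluorescence, since internalised Texas Red lipid can persist overnight. To distort the count, it would have to mimic or obscure round cells roughly 10 to 15 μm across. After a brief, dilute exposure and a rinse, it should instead appear as small puncta within flat endothelial cells. Size gating should reject these, and a green or far-red U937 label makes confusion negligible. A liposome-treated well without U937 cells would show the background directly.

A low count could also arise without any nitric oxide replacement, if the carrier damaged the monolayer or reduced its adhesiveness. The exposure is only about 4.5 μg/ml lipid, mostly neutral phosphatidylcholine and cholesterol, for 30 minutes, which is unlikely to halve adhesion the next day. With no effective drug delivered, these wells should therefore resemble L-NIO alone. Drug-free liposomes would confirm that attribution.

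The nominal nitroglycerin dose is about 0.5 μg/ml, or roughly 2 μM, and only what the cells retain can act after the rinse. Persistence overnight is a real demand on the formulation, but it is covered by the supposition that most signalling is replaced. L-NIO does not prevent that replacement, because it inhibits nitric oxide synthase, which nitroglycerin bioactivation does not require.

On the stated assumptions, the liposome wells should sit clearly below the L-NIO-only wells and near, probably slightly above, the untreated ones. With untreated adhesion set to 1 and L-NIO at 2, a rough expectation is 1.1 to 1.4, or about 30 to 45% fewer attached cells than with L-NIO alone. Free nitroglycerin given as the same rinsed pulse may protect less, because it washes out readily.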